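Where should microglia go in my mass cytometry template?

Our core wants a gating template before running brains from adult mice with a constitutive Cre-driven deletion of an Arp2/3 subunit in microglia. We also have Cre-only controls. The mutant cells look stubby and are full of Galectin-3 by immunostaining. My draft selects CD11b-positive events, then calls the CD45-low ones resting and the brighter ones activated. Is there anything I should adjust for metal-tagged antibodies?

Best answer: Change the first gate, for a reason that applies on any instrument. Microglia that develop without Arp2/3 can look reactive yet remain CD45-low, while some lose much of their CD11b. Your template could throw those cells out and label the rest as resting.

After your usual bead, DNA, singlet and viability cleanup, take all CD45-positive events. Remove those carrying CD3, CD19, Ly6C or Ly6G. Don't require P2RY12 or TMEM119, since either may be reduced too.

Now display CD11b against CD45 with no CD11b cutoff. A metal-minus-one sample, stained with everything except anti-CD11b, will show where background lies. Within the CD45-low band, look for a control-like group and a much dimmer group missing from your Cre-only animals. If both are there, gate them separately. Record low/(low + high) for each mouse, along with CD11b and CD45 intensities in each gate, because an overall median hides the split.

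The pattern is known from just one knockout model, and a small CD45 increase is still possible. Let your own controls establish whether there is one.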